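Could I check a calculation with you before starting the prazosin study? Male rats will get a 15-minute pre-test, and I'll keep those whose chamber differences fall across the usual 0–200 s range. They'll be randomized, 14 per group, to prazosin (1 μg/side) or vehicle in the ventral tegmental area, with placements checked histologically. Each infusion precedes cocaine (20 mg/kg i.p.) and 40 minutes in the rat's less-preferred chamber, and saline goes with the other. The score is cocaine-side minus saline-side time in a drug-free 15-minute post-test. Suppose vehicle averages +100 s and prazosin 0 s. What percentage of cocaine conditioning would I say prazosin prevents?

The tempting calculation is (100 − 0)/100, or 100%, which assumes that an unconditioned rat scores zero. However, assigning cocaine to the less-preferred chamber also fixes the sign of the baseline. Every rat starts between 0 and −200 s on the stated score. If the differences are spread fairly evenly, both groups start at roughly −100 s. Randomisation makes that offset equal between groups, preserving their 100 s difference, but does not remove it from the denominator of a percentage.

Vehicle rats therefore move from about −100 to +100 s, a gain of 200 s, while prazosin rats move from −100 to 0 s, a gain of 100 s. The fraction prevented is about half. A mean baseline of −50 s would give 67%, and one of −150 s would give 40%. Only a baseline near zero would give 100%.

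Confinement and handling also do more than deliver the pairing. They familiarise the rat with a chamber it initially avoided, and a side selected for a low reading tends to score higher on retest anyway. If these effects contributed 50 s in each group, the cocaine-specific gains would be 150 and 50 s, giving 67%. They would have to erase the entire initial bias for blockade to be complete. Prazosin could also alter the chamber's appeal by itself, although nothing given suggests a large effect.

The supportable statement is that prazosin reduces the preference shift by roughly 50%, with the exact figure calculated from each rat's measured post-test minus pre-test score. A final score of zero does not demonstrate complete prevention. To express the result as a percentage of conditioning specifically due to cocaine, add saline-conditioned groups given vehicle or prazosin under the same chamber assignment rule, and subtract their respective shifts first.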